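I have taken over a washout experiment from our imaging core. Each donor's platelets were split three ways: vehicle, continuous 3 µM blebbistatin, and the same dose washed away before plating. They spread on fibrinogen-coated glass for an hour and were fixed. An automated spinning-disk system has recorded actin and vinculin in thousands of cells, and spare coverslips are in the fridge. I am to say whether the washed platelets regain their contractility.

These images record the shapes platelets build, and building a normal shape seems to need little myosin activity. Force can fall by about half with outlines and adhesion lengths almost intact, so washed cells would look recovered either way. More cells will not fix that. Mild inhibition loosens the packing inside adhesions and bundles, which calls for super-resolution.

1. I will stain and image each donor's three conditions together, with identical settings, choosing regions blind in 20 to 50 cells per condition.
2. With phalloidin and STED at about 20 nm per pixel, I will draw profiles perpendicular to actin bundles and divide background-subtracted integrated intensity by full width at half maximum. Inhibition should lower this ratio.
3. I will co-stain myosin IIA, segment clusters with one threshold and take each cell's median cluster intensity, which should also fall.
4. On separate coverslips, I will image vinculin by STORM with Alexa Fluor 647 and uniform blinking correction. Inside adhesions, I will run DBSCAN, starting at a 17 nm radius and 15 points. After checking these against control precision and background, I will fix them and confirm that nearby values agree.
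5. I will report clusters per adhesion area, cluster area, localisations per cluster and density, meaning localisations divided by cluster area. Inhibited cells should have larger, sparser clusters.
6. I will average within cells and compare paired donor summaries, keeping adhesion length, alignment and spread area as controls.

Continuous treatment must separate from vehicle before the washout can tell me anything. Recovery would then mean packing returning towards vehicle values. The evidence for these readouts is thin, so I will pilot them for effect size and donor variability. Localisations are not molecule counts and packing reflects force only indirectly, so I will confirm recovery on micropost arrays.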